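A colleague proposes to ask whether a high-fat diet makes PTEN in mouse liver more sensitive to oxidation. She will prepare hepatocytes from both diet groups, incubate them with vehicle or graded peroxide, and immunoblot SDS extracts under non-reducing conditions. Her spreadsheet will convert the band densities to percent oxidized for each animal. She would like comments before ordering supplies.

Most people would start as she does, with oxidized/(oxidized + reduced), since it appears to cancel loading differences. However, a poorly detected oxidized form drags that ratio down and could obscure a diet effect. This detection problem is established for one PTEN monoclonal in rat aortic smooth muscle exposed to S-nitrosocysteine. Her antibody, hepatocytes and peroxide may behave differently.

She should add a paired control. Each extract, vehicle included, is divided and shaken with or without 20 mM DTT for 30 minutes at 25°C, then quenched in non-reducing sample buffer with 100 mM maleimide. Equal loads go on one gel, and whole lanes are examined. Total protein should be the loading reference, since the PTEN sum may itself fall.

If DTT fails to recover the vehicle level, she should look for lost protein, irreversible oxidation or incomplete reduction. If the unreduced bands together equal the DTT signal at every dose, her spreadsheet is fine. If they leave a gap that DTT closes, she should report reduced-band loss relative to each animal's vehicle sample.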